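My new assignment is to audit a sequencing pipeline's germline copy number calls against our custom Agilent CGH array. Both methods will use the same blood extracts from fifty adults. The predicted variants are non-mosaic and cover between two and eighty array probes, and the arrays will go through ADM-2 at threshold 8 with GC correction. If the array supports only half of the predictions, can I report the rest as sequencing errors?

My referee turns a graded signal into yes or no. Wherever some real positives have a built-in reason to stay beneath such a bar, they are rejected as a group. Certain HIV antibodies, for instance, level off below 50% inhibition on many strains, so a rule demanding 50% labels those strains resistant despite real activity.

The built-in limit here is probe count. A single-copy change can only shift the ratio so far, and the score also depends on the square root of the number of probes. Short variants would preferentially go unsupported, and I'd blame the sequencing pipeline for finding things that exist.

I couldn't call them errors, then. True variants on a few probes often only scrape past 6, and moving to 8 can sacrifice half the real calls without excluding long, shallow artifacts.

The audit should use threshold 6 without Fuzzy Zero, a two-probe minimum and an absolute mean log2 ratio exceeding 0.3. Support will mean that at least a third of the probes, and two out of three in three-probe intervals, reach +0.5 for a gain or −0.8 for a loss. I'll view every predicted region with a second reader, called or not, and settle disagreements by qPCR.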